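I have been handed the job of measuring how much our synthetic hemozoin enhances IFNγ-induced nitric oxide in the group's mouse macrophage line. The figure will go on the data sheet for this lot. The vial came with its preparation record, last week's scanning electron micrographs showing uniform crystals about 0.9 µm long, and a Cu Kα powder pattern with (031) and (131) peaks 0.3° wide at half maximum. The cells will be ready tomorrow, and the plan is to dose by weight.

The step that matters most is putting IFNγ-only wells on every plate, because each number I report will be divided by that reading.

Is weight a fair way to dose this powder? It causes trouble when rushed acid addition, lack of stirring or hotter annealing leaves aggregates of crystallites around 0.1 µm. Those can roughly triple the IFNγ response where the same mass of parasite-sized synthetic crystals would double it. But this lot is uniformly about 0.9 µm, within the parasite range, and its peaks are far narrower than the 0.8° or so expected of nanocrystals. I have no reason to remake it or adjust the result, so I will follow the plan.

1. I will seed equal numbers of cells in replicate wells and let them attach.
2. I will weigh and suspend the powder, mixing before each transfer so that settling does not change the dose.
3. I will add 5, 25 and 50 µg/ml, each with and without 100 U/ml IFNγ, alongside untreated and IFNγ-only wells.
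4. At 24 hours, I will collect the medium, spin out any crystals, and measure nitrite with Griess reagent against standards made in the same medium.
5. I will check that crystals alone leave nitrite at the untreated level. If they raise it, I will look for contamination or assay interference.
6. For each dose, I will divide nitrite with crystals plus IFNγ by nitrite with IFNγ alone.
7. I will repeat the assay on separate days and report the mean ratios with their spread.

Something near twofold at the top dose would be unsurprising, although our line may differ. The data sheet describes this synthetic lot in these cells and makes no claim about natural pigment, so the ratios can go on it as measured.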